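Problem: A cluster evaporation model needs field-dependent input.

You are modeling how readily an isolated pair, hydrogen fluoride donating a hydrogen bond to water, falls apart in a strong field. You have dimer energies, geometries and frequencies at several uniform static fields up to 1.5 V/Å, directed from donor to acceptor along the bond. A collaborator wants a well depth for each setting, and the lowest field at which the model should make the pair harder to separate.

Diagnosis: Both requests depend on the binding energy relative to fragments that remain in the field. Scaling a well depth by contact length can hide strengthening, since that length may plateau. Scaling by contact force constant confuses curvature with depth. Evaporation rates depend roughly exponentially on the energy, so either error is magnified downstream.

Remedy:

1. Verify the dimer series. Use one conformer, no automatic reorientation, and a level such as CCSD/aug-cc-pVTZ for optimizations and harmonic frequencies.

2. Relax water and hydrogen fluoride separately at every field, dipoles aligned. Do this even if time is short. With zero-field fragments, their own field stabilization inflates the well depth and the model predicts too little evaporation.

3. Refine all energies with CCSD(T) and extrapolate to the complete basis set limit, taking (64E₄ − 27E₃)/37 for the quadruple- and triple-zeta correlation energies.

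4. Supply D(F) = E_donor(F) + E_acceptor(F) − E_dimer(F). Label it as an electronic binding energy that includes fragment deformation and reorientation.

5. Assign the donor stretch from its atomic motions and plot Δν = ν(F) − ν(0) with D. Increasing red shift and donor bond elongation support a deeper well. Include free hydrogen fluoride's shift for comparison.

6. Plot Δν against D, and choose the threshold from where D climbs clearly above its zero-field value. The two tend to move together beyond about 0.5 V/Å. Close to that value, the shift can promise stabilization when binding is unchanged or a little weaker.

If the trend looks odd: Examine its origin with field-on symmetry-adapted perturbation theory. The total should be compared with the coupled-cluster interaction energy of fragments frozen in their dimer geometries and orientations, rather than with D.

Limits: The pattern comes from only a few isolated dimers, so establish this pair's onset with extra field points. Do not carry it over to liquids, whose networks strengthen at lower fields.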